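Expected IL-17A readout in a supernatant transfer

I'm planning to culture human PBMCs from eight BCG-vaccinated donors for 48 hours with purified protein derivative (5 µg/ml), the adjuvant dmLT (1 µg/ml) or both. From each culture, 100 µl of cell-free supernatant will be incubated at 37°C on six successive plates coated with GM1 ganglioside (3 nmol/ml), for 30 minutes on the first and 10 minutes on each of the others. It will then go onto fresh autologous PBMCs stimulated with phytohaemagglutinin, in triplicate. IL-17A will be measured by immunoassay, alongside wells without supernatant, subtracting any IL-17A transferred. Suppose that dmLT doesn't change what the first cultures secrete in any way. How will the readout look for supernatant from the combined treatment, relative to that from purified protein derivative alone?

If secretion is identical, both supernatants carry the same cytokines and leftover purified protein derivative, and should suffer the same losses on the plates. Those effects cancel. Residual dmLT would not, because only one contains it, and it could enhance IL-17A in the recipient cells. Subtracting transferred IL-17A wouldn't correct that.

However, you start with only 100 ng, roughly 1 pmol, and each well is coated with roughly 300 pmol of GM1, assuming 100 µl. Only some will adsorb and be accessible, but binding is very tight and you use six fresh surfaces. Short incubations may leave capture incomplete, so my rough estimate is a residue of tens of ng/ml or less after cellular uptake, depletion and dilution. To mislead you, this attenuated protein would have to remain appreciably active far below its usual working concentration of around 1 µg/ml. That is possible, but a large effect is unlikely. You can check by spiking dmLT into antigen-only supernatant just before depletion.

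I expect about the same IL-17A from both supernatants, with a within-donor ratio near one. Both may differ from the wells without supernatant, because they bring antigen and antigen-induced cytokines with them.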